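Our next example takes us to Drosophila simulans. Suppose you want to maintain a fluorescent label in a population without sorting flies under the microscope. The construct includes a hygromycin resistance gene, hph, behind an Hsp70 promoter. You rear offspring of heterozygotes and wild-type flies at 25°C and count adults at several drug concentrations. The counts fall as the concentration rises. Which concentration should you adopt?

You cannot choose yet, because the dead may include carriers, and reducing the dose invites escapers. In melanogaster, leaky Hsp70 expression can support G418, puromycin and blasticidin selection but leave hph carriers unprotected. Insertion site matters too, and that limited evidence may not transfer between species. So repeat your series, including vehicle and non-carrier controls, with and without induction: 30 minutes at 37°C, starting 24 hours after setup, every two days for a week. Divide drug counts by vehicle counts under matching heat treatment. Adopt the lowest dose giving about one half, with only carriers surviving.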